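A tool built to remove one property often removes a second that rests on the same machinery. In the energy sensor AMPK, produced in bacteria, a cysteine replacement also prevents the self-phosphorylation that steadies a drug-binding pocket. The link is possibly cysteine oxidation. The mutant still works, but can be written off as unresponsive to drugs.

In simulated neural networks, scrambling trained connections erases what was learned and probably upsets stable activity as well. Performance crashes, although an untrained network with the right balance of excitation and inhibition can do almost as well as the trained one. Either failure invites the wrong diagnosis.

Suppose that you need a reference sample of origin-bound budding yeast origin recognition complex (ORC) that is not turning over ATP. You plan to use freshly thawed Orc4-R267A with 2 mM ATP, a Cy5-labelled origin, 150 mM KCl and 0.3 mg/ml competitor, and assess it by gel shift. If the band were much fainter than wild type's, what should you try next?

This recipe also expects a disabling change to leave neighbouring functions alone. R267A stands where the cysteine swap and the scrambling stood, and ATP-stimulated binding is what goes unnoticed. You might discard a sound preparation, or decide that ORC must hydrolyse ATP to bind well.

A faint band is normal for this mutant here. Despite its ordinary footprint in milder conditions, it lacks the roughly sevenfold increase in binding that wild type gets from ATP. As with the network, the solution is a different control, so don't repurify.

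1. Switch to wild-type ORC with ATPγS, which binds about as well as with ATP.
2. Run both proteins with ATP, ATPγS and no nucleotide, below saturation.
3. Divide binding with ATP by binding without it. Expect about seven for wild type and one for R267A.
4. Make the reference from wild type with ATPγS, checking for slow turnover if it will stand for long.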